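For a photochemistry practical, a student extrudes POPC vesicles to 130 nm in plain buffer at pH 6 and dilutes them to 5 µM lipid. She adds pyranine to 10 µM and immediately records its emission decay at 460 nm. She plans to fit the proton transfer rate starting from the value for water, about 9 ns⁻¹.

Question 1. When would that value be a poor expectation?

It can be nearly twice too high for dye trapped inside vesicles, which faces tens of millimolar lipid and probably interacts with it.

Question 2. Does her dye experience those conditions?

It does not. She added it after the vesicles had closed, so it stays outside, where lipid is extremely dilute.

Question 3. How should she proceed?

She should follow her plan, fitting the initial decay from 9 ns⁻¹ with the instrument response included, and report a free-solution rate.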